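Haemolysis tests are meant to grade isolates of a pig gut bacterium by how well they burst red blood cells. Matching culture densities seems fair, yet some isolates look weak in dilute cultures and equal strong strains in denser ones, for unknown reasons.

Lifespan assays compare fruit fly strains in sealed wells. With weekly plate changes, some strains live normally while others die early, probably because of condensation, so housing passes for a difference in ageing. In both cases, a uniform procedure handicaps some of those being compared.

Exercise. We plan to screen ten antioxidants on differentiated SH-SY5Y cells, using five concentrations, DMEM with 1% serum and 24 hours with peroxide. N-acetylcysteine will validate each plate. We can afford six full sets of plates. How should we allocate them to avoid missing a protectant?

Solution. The antioxidants correspond to the strains, and the medium to the density or changing interval. Six identical repeats could merely make a false negative more precise. DMEM can hide protection that appears in Neurobasal without pretreatment, although this is known only for carnosic acid and is unexplained. N-acetylcysteine, like a tolerant fly strain, performs either way and reveals nothing amiss.

Use three independent cultures, each split between two media. A day before treatment, move half into serum-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate peroxide in each medium to match injury, include 5 µM carnosic acid, and test the compound-by-medium interaction.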